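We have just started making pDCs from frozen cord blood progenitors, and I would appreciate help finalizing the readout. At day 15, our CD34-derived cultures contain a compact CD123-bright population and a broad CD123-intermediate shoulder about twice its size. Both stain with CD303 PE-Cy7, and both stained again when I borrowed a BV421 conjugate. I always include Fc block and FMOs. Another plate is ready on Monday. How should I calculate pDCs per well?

Use Monday's plate to find out whether the shoulder really carries CD303. Such cells can pick up antibody nonspecifically, probably through CD64, with different conjugates and despite ordinary Fc block. Your FMOs cannot show binding by an antibody they leave out. If the shoulder is negative, including it would triple your count.

Prepare tubes with no blocker, your current one, purified human IgG, TruStain FcX and, most importantly, IgG together with FcX. For PE-Cy7, also try IgG with a monocyte blocker to suppress dye binding. Use 2.5 µL per blocker in a final 50 µL as a starting point, and titrate the IgG. Allow 15 minutes at room temperature, then add the panel without a wash.

Gate live, lineage-negative, CD11c-negative cells and examine CD303 brightness and positivity in each population. Keep the treatment that lowers the shoulder's signal most without dimming the bright cells. Multiply viable cells per well by the fraction of live cells that are gated CD123-bright and still CD303-positive.

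This rests on little evidence across protocols, so if the shoulder stays positive, sort it and measure CLEC4C mRNA before accepting it.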